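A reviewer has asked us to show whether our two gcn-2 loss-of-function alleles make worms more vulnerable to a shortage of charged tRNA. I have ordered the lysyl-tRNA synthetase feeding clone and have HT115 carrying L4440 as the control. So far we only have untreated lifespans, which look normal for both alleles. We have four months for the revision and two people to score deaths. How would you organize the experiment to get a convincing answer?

Spend the first month finding an induction level that harms wild type only modestly. Standard feeding recipes aim for maximum silencing, and with an essential enzyme that can send every genotype to the same early death. The likely explanation is that GCN-2 helps worms cope with reduced synthetase activity but cannot make up for its near absence.

1. Grow both bacterial strains overnight in LB containing 50 µg/mL ampicillin and 10 µg/mL tetracycline. Subculture with ampicillin only.
2. Split the cultures and induce with 0.1, 0.25 or 1 mM IPTG. Add a still lower dose if you can, because lysyl-tRNA synthetase RNAi can remain too harsh at 0.25 mM.
3. Settle on one induction time between 2 and 4 hours and one seeding density. Begin with plate IPTG equal to culture IPTG, as 1 mM agar could undo the weaker induction.
4. Transfer wild-type worms at late L4, since feeding from hatching can arrest development, and record their lifespans.
5. Select the dose that reduces mean lifespan by around 15–20% relative to L4440. This choice matters most. If even the lowest dose removes about 40%, go lower again.
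6. Run wild type and both alleles at the selected dose and a neighboring one, each with identically induced L4440 controls. Allow roughly a hundred worms or more per group, since the gap may be only about a tenth of lifespan.
7. Test each treated mutant against treated wild type by log-rank. Also compare fractional losses, defined as 1 − (mean lifespan on RNAi / mean lifespan on L4440).
8. Measure the synthetase transcript by qRT-PCR to establish that silencing is similar across strains.

Should all strains collapse together, reduce induction before telling the reviewer there is no effect. Should none respond, raise it. These concentrations have thin support and no optimum is established, so rely on your own calibration, particularly for the plates.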